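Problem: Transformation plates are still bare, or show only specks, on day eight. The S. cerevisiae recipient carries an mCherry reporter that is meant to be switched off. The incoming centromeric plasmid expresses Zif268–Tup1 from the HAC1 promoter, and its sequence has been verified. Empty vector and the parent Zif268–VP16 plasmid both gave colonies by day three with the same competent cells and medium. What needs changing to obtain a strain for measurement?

Likely cause: The fusion itself is blocking growth. The controls show that transformation works, so repeating it is unlikely to help. Zif268 recognises only nine bases and probably brings Tup1 to native genes, some of them essential. Tolerance of the VP16 version does not rule this out, and neither does moderate expression from HAC1.

Remedy: Replace the DNA-binding domain.

1. Assemble TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order, keeping the HAC1 promoter. TetR uses a 19-base operator, and this fusion permits normal growth.
2. Give the mCherry promoter four tet operators, and measure it without repressor as the baseline.
3. Transform the final strain and expect colonies in two or three days.
4. Confirm that most cells are dark and that 50 µM tetracycline brings the signal back.

Poor substitutes: The Sin3 C-terminus on Zif268 also cripples growth. The Mig1 C-terminus allows growth but leaves a mixture of repressed and unrepressed cells. Weaker or inducible expression is unproven, so try it only beside the TetR build.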